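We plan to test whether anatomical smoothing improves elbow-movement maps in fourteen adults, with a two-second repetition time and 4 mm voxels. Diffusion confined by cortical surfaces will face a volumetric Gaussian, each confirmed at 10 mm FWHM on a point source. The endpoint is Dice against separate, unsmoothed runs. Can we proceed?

The calibration fixes one quantity while another remains free, and anything left free that raises a score can impersonate the effect sought. Likewise, leftover DNA and RNA raise a fluorescence binding signal in cell extracts without any target, probably by making them viscous.

Here the impostor is weaker averaging. Heavy blur costs overlap with this reference, so the confined method can win and anatomy wrongly get the credit.

Even at confirmed FWHM, confinement leaves fewer voxels in the average, particularly when cortex is only about one voxel thick. Before proceeding, put unit-variance white noise through each subject's filters. Add a Gaussian narrowed to the same median grey matter output variance, and an arm without smoothing. Report an anatomical improvement only if confined diffusion outperforms both.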